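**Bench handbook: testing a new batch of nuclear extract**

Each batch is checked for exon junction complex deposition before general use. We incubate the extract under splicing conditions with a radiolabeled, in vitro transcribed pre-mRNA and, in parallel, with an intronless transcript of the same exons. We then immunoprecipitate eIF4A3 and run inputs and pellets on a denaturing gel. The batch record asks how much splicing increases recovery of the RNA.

1. Keep the intronless control. Such RNAs can mislead when taken as unbound background in cells, where eIF4A3 can bind them. This cell-free assay asks only what splicing adds, so the comparison is appropriate.
2. Divide each mRNA's pellet signal by its input signal, because only some precursor gets spliced.
3. Divide spliced recovery by intronless recovery, and record this as the increase due to splicing.
4. Check that both recoveries repeat in a second reaction, since intronless signal varies among labs and protocols.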